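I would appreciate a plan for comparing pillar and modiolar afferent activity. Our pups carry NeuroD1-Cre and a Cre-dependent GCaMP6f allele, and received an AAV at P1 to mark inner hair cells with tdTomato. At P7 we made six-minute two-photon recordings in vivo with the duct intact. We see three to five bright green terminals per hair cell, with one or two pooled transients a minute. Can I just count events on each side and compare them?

Yes, ordinary counting suits these recordings. An early injection becomes a concern when the virus supplies the calcium indicator, because expression may be too weak to reveal small transients. Your virus supplies only the red marker. The GCaMP comes from the mouse line, and your terminal numbers and pooled rates are typical of that labelling.

Replace frames blurred by breathing, register the movies, and interpolate traces over the gaps. Outline terminals on the mean image, assign each to its nearest hair cell, and classify its side before looking at its activity.

Convert fluorescence to (F − F0)/F0, taking F0 as the resting level. An event must rise above twice the trace's standard deviation and have a width at half maximum over 200 ms. Divide each terminal's count by six minutes.

Average the rates for each side within each pup, then report the paired difference across pups with its confidence interval. Pillar terminals are normally the more active. Describe the outcome as calcium transient frequency, since the imaging does not resolve single spikes.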